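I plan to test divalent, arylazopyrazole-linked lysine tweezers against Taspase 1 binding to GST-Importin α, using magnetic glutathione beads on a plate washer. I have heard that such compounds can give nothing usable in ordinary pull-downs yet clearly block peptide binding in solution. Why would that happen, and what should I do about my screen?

Bead assays report inhibition only when compounds leave the beads alone, and most of these tweezers stick to glutathione Sepharose. That probably explains the disagreement, though dilute peptide may also be easier to block than concentrated protein. Your beads differ, so incubate them bait-free with prey and compound or solvent, then wash. Lasting yellow colour or compound-dependent prey retention disqualifies that pull-down. Screen by fluorescence anisotropy instead: preincubate labelled Taspase 1 loop peptide with compound, titrate Importin α, and measure the apparent KD shift. Confirm hits on full-length protein without resin.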